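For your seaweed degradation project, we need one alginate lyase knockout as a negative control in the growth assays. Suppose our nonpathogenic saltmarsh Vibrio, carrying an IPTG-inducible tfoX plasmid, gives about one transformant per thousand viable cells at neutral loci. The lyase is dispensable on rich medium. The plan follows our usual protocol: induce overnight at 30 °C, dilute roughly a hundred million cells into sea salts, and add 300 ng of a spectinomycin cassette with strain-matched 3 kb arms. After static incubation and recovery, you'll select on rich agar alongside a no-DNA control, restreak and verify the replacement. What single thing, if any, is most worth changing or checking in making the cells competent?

Your usual frequency, applied to a hundred million cells, would give on the order of a hundred thousand transformants, and you need only one. For that margin to disappear, either these cells would have to be far less competent than usual or this locus far harder to replace.

Competence could suffer through loss of the tfoX plasmid, weak induction or the wrong cell density, and secreted nucleases could degrade the DNA. However, you are using the same strain and protocol that give one transformant per thousand, so those losses are already included in the figure. The DNA supply is also ample: 300 ng of a roughly 7 kb fragment is about forty billion molecules, or several hundred per cell. Strain-matched 3 kb arms provide plenty of homology without the sequence divergence that would hinder recombination.

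The best case for failure is that the lyase does not behave like a neutral locus. If cells needed alginate breakdown to grow during recovery or selection, you would lose precisely the ones you wanted. But you select on rich agar, where the gene is dispensable, and IPTG-driven competence does not depend on digesting a polysaccharide. The cells also still carry the intact gene while they become competent. Even an unexpected hundredfold penalty at this locus, combined with tenfold lower survival, would leave around a hundred transformants.

Spontaneous spectinomycin resistance should be much rarer than transformation. Your no-DNA control will show its level, and restreaking and verifying the replacement will exclude such colonies.

The risk of missing the knockout through inadequate competence is very low, and nothing in that step needs changing or an extra check. Go ahead with your usual protocol.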